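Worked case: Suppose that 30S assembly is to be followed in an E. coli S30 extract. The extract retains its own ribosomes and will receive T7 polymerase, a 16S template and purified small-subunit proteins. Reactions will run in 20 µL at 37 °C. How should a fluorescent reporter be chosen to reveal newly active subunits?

A scarce product must here be detected among abundant working equivalents. Under such conditions, a slight response from the majority can outweigh the minority's full response. The extract's ribosomes could thus generate fluorescence that is wrongly scored as assembly.

Take a published orthogonal Shine–Dalgarno (SD)/anti-SD pair as a candidate only. In purified systems, leak varies by laboratory from undetectable to some 10% of normal expression, and its size in this extract is unknown. First run the reporter without the 16S template, beside a normal-SD reporter and a reporter-free blank.

If it leaks, one option is to complement both the standard strong SD and the anti-SD, retaining the spacing. This can give background readings, about 2%, in a purified system, but needs retesting in extract. The new subunits may translate other messages. Select the pair that resident ribosomes read least and that responds clearly when its 16S template is added.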